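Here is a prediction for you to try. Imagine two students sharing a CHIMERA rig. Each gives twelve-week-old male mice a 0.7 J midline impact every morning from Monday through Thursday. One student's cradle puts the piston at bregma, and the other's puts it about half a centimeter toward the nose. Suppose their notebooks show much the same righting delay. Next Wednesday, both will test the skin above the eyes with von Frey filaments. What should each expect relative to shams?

Many of you will say that both get allodynia, perhaps more in the mice hit closer to the eyes. You should instead predict a clear drop for the bregma mice and roughly sham values for the others.

Why doesn't equal righting settle it? Righting tells you about loss of consciousness, and a mouse can lose consciousness without its trigeminal system becoming measurably sensitized. Bregma may matter because of nearby innervated sutures and vessels, or because the head moves differently. Those explanations remain untested.

So if you want headache-like behavior, line the head up for bregma, ink the piston, and look at the mark. Back up your thresholds with grimace scores around day five and Egr1 in the trigeminal ganglion around day seven. Brain Gfap alone won't do, since forward hits stir up glia too.

Our knowledge here is narrow, mind you. Forward hits might still cause small changes, changes on other days, or spontaneous pain. Our second student can check the site effect by running both positions with shams at the same energy and estimating the difference directly.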